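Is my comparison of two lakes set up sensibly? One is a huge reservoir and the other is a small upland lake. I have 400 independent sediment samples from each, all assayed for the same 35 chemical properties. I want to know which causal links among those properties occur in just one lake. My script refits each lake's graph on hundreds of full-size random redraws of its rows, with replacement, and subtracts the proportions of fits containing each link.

Yes, keep your script. Extra care is needed when one dataset has far more rows, because it reveals faint shared links that the other misses. In that case you would bootstrap both whole to find the larger dataset's own links, but subsample the larger to find the smaller one's.

Your lakes contribute 400 samples apiece, so that imbalance is absent. Sort by reservoir frequency minus upland frequency. The most positive values are your reservoir-only candidates, and the most negative are your upland-only candidates. Read them as a ranking, not as p-values.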